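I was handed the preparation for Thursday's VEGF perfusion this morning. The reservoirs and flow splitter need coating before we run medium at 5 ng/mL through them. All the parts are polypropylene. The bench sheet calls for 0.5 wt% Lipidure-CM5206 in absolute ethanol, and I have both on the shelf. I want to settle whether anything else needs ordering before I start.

Is ethanol enough here? I would doubt it on PDMS, where it can leave the walls binding protein as though uncoated. There I would use one part ethanol to nine parts chloroform, since swelling probably locks the polymer into the silicone. But my parts are polypropylene, so that reason to switch is absent, and I'll follow the sheet. I'll dissolve 50 mg in 9.95 g ethanol, wet the inner surfaces, drain them, let them dry fully and rinse with sterile buffer. I don't need to order anything.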